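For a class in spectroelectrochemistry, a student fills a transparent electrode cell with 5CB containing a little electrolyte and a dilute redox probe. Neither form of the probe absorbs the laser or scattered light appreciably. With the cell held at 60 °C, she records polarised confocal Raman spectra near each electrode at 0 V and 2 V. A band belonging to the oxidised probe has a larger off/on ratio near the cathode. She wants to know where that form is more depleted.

The temperature is the decisive detail, because 5CB loses its nematic order at about 35 °C and is an ordinary isotropic liquid at 60 °C.

Question 1. When do off/on ratios at different depths become misleading in such a cell?

They mislead when the voltage reorients an ordered liquid crystal. The refractive index then changes, disturbing the focus by an amount that depends on depth. Each spectrum must in that case be normalised to a polarisation-insensitive host band before comparison.

Question 2. Does that happen here?

It does not. There is no director to switch, and a couple of volts produces negligible birefringence this far above the transition. Converting a dilute probe barely alters the index either. Collection efficiency may differ between depths, but at each depth it is the same in both states and cancels.

Question 3. How should she analyse the data?

She should subtract the baseline and use the raw ratios, with errors from repeat measurements. The fraction depleted is 1 − I_on/I_off. Provided the difference exceeds those errors, the oxidised form is more depleted near the cathode.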